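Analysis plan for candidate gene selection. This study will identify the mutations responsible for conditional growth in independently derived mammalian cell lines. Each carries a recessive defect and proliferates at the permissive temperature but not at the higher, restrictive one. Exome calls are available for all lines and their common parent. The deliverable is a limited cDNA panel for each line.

The conventional first pass would retain only destabilizing substitutions in essential genes. We will not use it, because total loss of a gene required only in the heat also produces conditional growth.

Eligibility. Variants must be homozygous or hemizygous and absent from the parent. Premature stops, frameshifts and canonical splice changes qualify at any position, as do substitutions and in-frame indels. Dispensability at 37 °C will carry no penalty, since a requirement can emerge just two degrees higher.

Ranking. DNA, tubulin and actin staining after about 24 hours at each temperature will define the defect. Genes serving that process or neighboring ones will lead, with extra priority for independent hits. Annotation will count less for nonspecific arrests.

Allocation. Strong functional matches enter first. Because the relative frequency of the mechanisms is unknown, remaining places will be shared between conserved substitutions in essential genes and truncating or damaging variants in any gene.

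Validation. We will require rescue by wild-type but not mutant cDNA and assess protein at the permissive temperature. Parental knockouts recovered at that temperature will be compared there, at 37 °C and under restrictive conditions. Heat sensitivity reversed by re-expression will establish a temperature-dependent requirement.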